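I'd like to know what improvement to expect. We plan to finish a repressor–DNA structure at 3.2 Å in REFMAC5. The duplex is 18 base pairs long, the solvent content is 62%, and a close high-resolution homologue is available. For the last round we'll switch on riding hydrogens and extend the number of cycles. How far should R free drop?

You are counting on a gain from added realism that requires no added fitting. Being cheap in that sense doesn't make a change beneficial, because it still steers the refinement, and only held-out data can show which way.

In your last round, that change is the hydrogens, and R free may actually rise. With lone protein chains at worse than 3 Å, REFMAC5 usually does about half a percentage point worse with them, an effect that remains unexplained. Your DNA makes the extrapolation uncertain, but you could mistake a similar rise for damage from the extra cycles.

Start from MAKE HYDROGEN NO and automatic weighting. Use homologue restraints for 40 cycles, then swap them for jelly-body restraints in a second run of 20. Repeat this with only the hydrogen setting changed, and restore hydrogens only if that pair shows a benefit.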